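Blotting purified proteins one per lane is meant to identify an antibody's target. Yet an antibody fragment that recognises the paired DNA-packaging proteins H2A and H2B leaves both single lanes blank. It detects them loaded together, probably because they reunite on the membrane.

Coated beads are similarly used to gauge how well antibodies make white cells engulf malaria parasites. Live parasites can need far less antibody, possibly because their dense coat engages it better, though handling also differs. In both cases, a simplified target conceals real activity.

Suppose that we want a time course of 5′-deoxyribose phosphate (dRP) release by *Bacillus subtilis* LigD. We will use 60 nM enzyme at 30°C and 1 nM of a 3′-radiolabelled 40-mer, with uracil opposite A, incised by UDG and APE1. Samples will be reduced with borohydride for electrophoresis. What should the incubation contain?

The incised DNA lacks one nucleotide, and like the lone histone or the bead, it may offer too little of the structure that a protein recognises. For LigD, that structure is apparently an upstream end abutting the downstream duplex. Leaving the gap open would yield a flat time course, falsely suggesting no lyase.

LigD, unlike Pol β, releases detectable dRP only after filling. Although cleavage is metal-independent, the preceding synthesis needs both metal and nucleotide. Add 0.6 mM MnCl₂ and 10 µM dTTP, without excess EDTA. To time release separately from synthesis, use a fully paired nick with an extra 5′-phosphorylated deoxyuridine, converted to a dangling dRP by UDG alone.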